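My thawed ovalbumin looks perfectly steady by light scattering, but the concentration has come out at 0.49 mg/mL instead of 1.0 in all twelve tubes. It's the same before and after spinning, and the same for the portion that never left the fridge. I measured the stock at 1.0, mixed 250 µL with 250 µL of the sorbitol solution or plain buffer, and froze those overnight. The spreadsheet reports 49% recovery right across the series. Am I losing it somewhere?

Nothing is going missing. Mixing 250 µL of 1.0 mg/mL stock with 250 µL of sorbitol solution or buffer halves the concentration to 0.50 mg/mL, so your 0.49 is 98% recovery, within normal pipetting and measurement error. The spreadsheet is evidently dividing by the undiluted stock concentration.

Change that reference to 0.50, or better, to the measured value of the matching fridge portion, which isolates the effect of freezing. There's no need to repeat anything, since the steady scattering and unchanged concentration after spinning agree that the protein stayed soluble.

Plain buffer did just as well, so this run can't show whether sorbitol protects. If that's your question, try five freeze-thaw cycles to stress it harder. For a final 1.0 mg/mL, start from a 2.0 mg/mL stock.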